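Destroying the cofactors CBP and p300 is a way to ask whether a protein needs them to bind chromosomes. If that protein comes from an inducible gene, however, their loss can raise its production. The surplus may conceal weaker binding, making the cofactors seem unnecessary.

In yeast, a fluorescent protein is used to show whether mating pheromone switches on a promoter. Yet pheromone can increase reporter protein per cell whichever promoter drives it, so brightness exaggerates induction. In each case, the intervention has a second route to the measurement.

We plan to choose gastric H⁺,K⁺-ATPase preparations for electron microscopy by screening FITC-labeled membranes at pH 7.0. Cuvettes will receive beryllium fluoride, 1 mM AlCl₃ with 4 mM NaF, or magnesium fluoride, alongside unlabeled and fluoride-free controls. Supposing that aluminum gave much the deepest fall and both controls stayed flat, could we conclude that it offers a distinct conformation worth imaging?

This screen assumes that the additions leave the reporter alone. Whenever that assumption fails, changes in reporting get credited to the process under study. The analog stands where the degrader and pheromone stood, and FITC brightness, like protein production, can shift separately. Those examples err upward and involve living cells, so they supply neither direction nor mechanism. It is a particular fact that this aluminum mixture strongly quenches FITC on the pump, possibly by reacting with it. Genuine changes of 7–8% are swamped, and microscope time could be spent on an imaginary difference.

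The fall would therefore establish no new conformation. One control lacks dye and the other lacks the complex, so their flatness is no defense. Nor can you correct the signal as in yeast, because free and bound dye may be quenched differently. Restrict the screen to beryllium and magnesium fluoride, referenced to true E2P phosphoenzyme made with 5 mM MgCl₂ and 5 mM phosphate. Judge the aluminum state by its structure or by radiolabeled antagonist binding.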